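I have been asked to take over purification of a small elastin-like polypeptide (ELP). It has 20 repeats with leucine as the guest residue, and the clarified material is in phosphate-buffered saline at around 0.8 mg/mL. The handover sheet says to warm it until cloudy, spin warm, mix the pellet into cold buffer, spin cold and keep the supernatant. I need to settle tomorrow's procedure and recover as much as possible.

That sheet assumes cooling will undo the aggregation. A leucine ELP this short can remain aggregated far below the temperature where it clouded, particularly above roughly 0.4 mg/mL. I could end up discarding it with the cold pellet.

Two changes matter most. I will keep the warm period as brief as possible, spinning promptly and putting the pellet straight on ice, since even the bench can count as warm. Then, before any cold spin, I will bath sonicate the suspension on ice, starting with 30 minutes and replacing the ice as it melts.

For resuspension I will use over 2.5 mL of ice-cold buffer per milligram, although dilution alone may not clear existing precipitate.

Labs report mixed results, so I should check whether my construct behaves this way. I will cold spin small portions taken before and after sonication, then run both supernatants and pellets on a gel. If the sonicated portion still loses ELP to its pellet, the batch gets more cold buffer and more sonication before I spin it.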